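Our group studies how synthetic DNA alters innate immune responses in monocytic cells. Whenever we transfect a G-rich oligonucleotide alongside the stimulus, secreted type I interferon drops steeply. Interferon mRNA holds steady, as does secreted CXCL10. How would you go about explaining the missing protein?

Most people would first troubleshoot the interferon assay, trusting CXCL10 as proof of healthy cells. However, CXCL10 can remain translated while most protein synthesis, including that of interferon, stops.

Measure viability and translation directly against a control oligonucleotide. Around eight hours after transfection, add cycloheximide and resolve cytosolic lysates on 10–50% sucrose gradients. Diminished polysomes reveal global shutdown. Then spike each fraction equally with foreign RNA and quantify both transcripts by RT-qPCR. Movement of IFNB1 toward light fractions and CXCL10 toward heavy ones indicates selective escape. Revisit the assay if translation is normal.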